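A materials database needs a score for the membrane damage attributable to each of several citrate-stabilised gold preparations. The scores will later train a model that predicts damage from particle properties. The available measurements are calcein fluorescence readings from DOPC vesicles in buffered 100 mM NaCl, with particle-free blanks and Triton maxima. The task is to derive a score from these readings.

Simply subtracting the blank would credit particles with damage that may require salt. Write saline release as B + P + J, for background, particles alone and their joint effect with NaCl. The blank measures only B, leaving P + J. For citrate-stabilised gold, J can dominate, since binding in low salt causes negligible leakage.

Replacing NaCl with equally osmolar sucrose removes J. Therefore, holding vesicles, buffer, pH and dose constant, calculate 100 × (F − Fblank)/(FTriton − Fblank) in each medium. Sucrose estimates P, and saline minus sucrose estimates J. Enter both for every preparation.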